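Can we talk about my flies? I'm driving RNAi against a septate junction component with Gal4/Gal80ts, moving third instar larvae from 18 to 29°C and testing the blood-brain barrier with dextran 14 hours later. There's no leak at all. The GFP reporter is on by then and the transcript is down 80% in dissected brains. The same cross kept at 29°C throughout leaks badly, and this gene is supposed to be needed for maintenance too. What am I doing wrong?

Probably nothing, except testing too soon. Septate junction proteins are very stable once assembled, and subperineurial glia grow without dividing, so the barrier can hold long after the transcript falls. Gal80ts also takes hours to release, leaving only part of your 14 hours for protein loss.

I'd work through it in this order:

1. Give the protein longer to go. Test after 24, 48 and 72 hours at 29°C, shifting earlier for the longer treatments so that everything is assayed as wandering third instars. Stain for your protein alongside, since a persisting junctional signal is the quickest confirmation.

2. If it plateaus, the remaining transcript may be enough. Add UAS-Dicer-2 for a long hairpin, or try a second RNAi line.

3. If the protein has gone but dextran stays out, you may be missing a small leak. Use 10 kDa dextran if yours is larger, or try 3 kDa, and quantify intensity inside the brain. Include your constant 29°C larvae and temperature-matched driver-only controls.

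Earlier shifts also cover a period when the junctions are lengthening, so a leak could reflect failed growth. For a cleaner maintenance test, raise flies at 18°C and shift adults for one to two weeks. If you need rapid loss in larvae, try deGradFP, provided there's a functional allele with a cytoplasmic GFP tag.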